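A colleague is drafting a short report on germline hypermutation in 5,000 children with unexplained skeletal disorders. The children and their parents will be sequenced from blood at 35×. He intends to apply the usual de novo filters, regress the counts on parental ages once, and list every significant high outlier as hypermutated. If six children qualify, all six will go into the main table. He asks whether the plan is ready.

Inherited variants look new when most of a parent's blood cells have lost the transmitted allele across a region. In such cohorts, expect this to explain roughly half of extreme outliers despite standard filtering, so his table would overstate hypermutation.

He should plot each outlier's calls by position and examine clusters for a reduced heterozygous-to-homozygous ratio and low-level alternate reads in one parent. Where clustering and loss coincide, the calls are probably inherited. He should exclude those trios and poor-quality ones, refit to uncover any masked outliers, and build the table from the refitted model.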